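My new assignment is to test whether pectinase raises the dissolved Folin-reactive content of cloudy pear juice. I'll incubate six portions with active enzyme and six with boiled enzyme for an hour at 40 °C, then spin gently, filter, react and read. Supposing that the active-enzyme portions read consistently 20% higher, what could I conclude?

Part of each sample gets discarded before measurement, which biases a result whenever that part belongs to the quantity claimed. Rinsing salt from soil minerals does this by carrying off carbon that should have been counted. Clearing cloudy juice before the colour reaction can likewise understate its total response, probably because particles hold reactive compounds.

But my question concerns what is dissolved. Anything still on the pulp lies outside it, and letting the pulp react would blur the answer. I could conclude that the treatment raises the clarified fraction's Folin response by about a fifth. I'll keep the usual order, spinning and filtering every portion alike before reacting, and report dissolved gallic acid equivalents.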